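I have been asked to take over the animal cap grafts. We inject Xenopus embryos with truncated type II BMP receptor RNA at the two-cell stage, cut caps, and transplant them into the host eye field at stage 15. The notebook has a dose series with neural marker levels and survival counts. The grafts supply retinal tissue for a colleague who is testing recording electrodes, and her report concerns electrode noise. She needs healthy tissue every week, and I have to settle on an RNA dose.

My instinct is to take the dose where neural markers level off and the caps remain healthy. Is there any reason not to?

There would be if we meant to credit the retina to BMP inhibition alone. This receptor can suppress Activin/Nodal signaling through Smad2 while BMP is only partly blocked, and losing both favors retinal fate. For that claim, I would titrate downward, blot phospho-Smad1/5/8 and phospho-Smad2, and go no higher than the dose that leaves phospho-Smad2 within control variation. I might find that no effective dose qualified.

But this tissue is for testing electrodes. Nobody is assigning an effect to a pathway, so nothing can be misattributed. We are also working in frog caps, where any extra Smad2 inhibition should help. I can choose by yield in the ordinary way.

1. I will find the lowest dose on the neural marker plateau in the notebook and make sure survival was good there.
2. I will inject that amount into both cells and keep uninjected siblings as controls.
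3. I will cut caps at the late blastula stage, culture them to stage 15 and discard any that are falling apart.
4. I will graft as before, with a lineage tracer to distinguish donor from host.
5. I will count the grafts that give healthy retina and scale the weekly injections to her needs.

Results vary among labs and the evidence on yield is thin, so I will use my first few clutches to check that the dose delivers here. If supply runs short, adding an Activin inhibitor is a reasonable option.

I would reconsider if she wanted human tissue. Sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells, so I would first compare cultures with and without Activin/Nodal inhibition. For this job, I will use the plateau dose and book the injector.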